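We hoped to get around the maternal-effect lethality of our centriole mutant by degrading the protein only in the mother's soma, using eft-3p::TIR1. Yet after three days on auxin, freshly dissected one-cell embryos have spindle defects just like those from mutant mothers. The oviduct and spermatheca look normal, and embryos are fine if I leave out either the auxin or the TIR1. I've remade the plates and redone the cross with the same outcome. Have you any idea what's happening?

My best bet is that your TIR1 is also active in the germline. Although eft-3p::TIR1 was designed to be somatic, it can strongly deplete germline protein during long treatments, probably through weak expression there. Even TIR1 you cannot see could deplete the maternal supply over three days. That fits your controls, and remaking the cross would bring the same transgene along. This leak isn't seen in every lab or with every target, so check it in your strain.

There are three possibilities, likeliest first:

1. The protein is being degraded in oocytes or early embryos. Try a shorter exposure or a different driver.
2. It is being degraded during spermatogenesis. Sperm supply the embryo's centrioles, and three days probably spans their production. Mating to untreated males would get around this.
3. Somatic loss is harming the oocytes indirectly. This is much less likely given such a specific phenocopy, and tissue-specific drivers would locate it.

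The quickest test is to image the tagged protein in the germline and embryos after three days with and without auxin, using identical settings and antibody staining if necessary. Use tagged animals lacking TIR1 as the reference, since some degradation can occur without auxin. Loss of signal points to direct degradation. If it is too dim, cross your driver to an unrelated, germline-expressed fluorescent AID reporter. Don't rely on the absence of TIR1 fluorescence.

In parallel, mate treated hermaphrodites to untreated, marked wild-type males. Rescue in cross progeny implicates sperm, while persistent defects implicate the oocyte. For a duplication factor, a monopolar first division also suggests a sperm defect, whereas maternal loss typically gives monopolar spindles at the two-cell stage.

For your next attempt, compare 0.01, 0.1 and 1 mM auxin, restricted to the stage you need, then let mothers recover off auxin for a day. Lower doses speed recovery, but confirm that somatic depletion still works and germline protein is preserved.

If there is no clean window, use tissue-specific drivers such as ges-1p for intestine or rgef-1p for neurons, checking embryos with each. If you need the whole soma, add a single-copy, degron-free version of your gene under mex-5p to protect the germline.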